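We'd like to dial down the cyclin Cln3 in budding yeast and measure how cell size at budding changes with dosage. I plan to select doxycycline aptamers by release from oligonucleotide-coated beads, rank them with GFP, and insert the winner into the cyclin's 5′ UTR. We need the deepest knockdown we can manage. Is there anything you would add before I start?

Keep your capture selection, but test the beads first. Though much more productive than column SELEX, capture overlooks a rare, strong yeast regulator in one doxycycline library, most likely because it hybridises badly. Load equal labelled amounts of two RNAs onto separate bead portions: one that captures well, and a known aptamer with your docking sequence paired inside its fold. If they load alike, invest in more capture. If the folded one loads far worse, try a doxycycline column as well, and screen single clones from its late pools even when those pools look dead.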